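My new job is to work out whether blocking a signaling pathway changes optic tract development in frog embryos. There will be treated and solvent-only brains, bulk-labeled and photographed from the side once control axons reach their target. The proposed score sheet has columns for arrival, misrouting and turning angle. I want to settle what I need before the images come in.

Above all, I need a column for W2/W1, where W1 is the perpendicular width at the turn and W2 is the greatest width beyond it. I must fill it in for every well-filled brain, including those whose targets look nicely innervated.

My reason is that blocking signaling can strand many axons at the turn while the others carry on. I'd expect a ratio near one normally and around a half in such a brain. Both yes-or-no columns could pass it, and the angle might reflect only the axons that continued. The ratio isn't established as more sensitive than angle or length, so I'll use it alongside the existing columns.

I'll define landmarks, edges and the endpoint on pilot controls, then measure blind. If nothing passes, W2 is zero, and tracts that never reach the turn get their own tally. I'll also note bundling and inspect each width, since spreading can distort the ratio. A small W2 with endings at the turn will call for a later stage to check for delay.

I won't sign off any group as normal until I've compared its ratios with controls.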